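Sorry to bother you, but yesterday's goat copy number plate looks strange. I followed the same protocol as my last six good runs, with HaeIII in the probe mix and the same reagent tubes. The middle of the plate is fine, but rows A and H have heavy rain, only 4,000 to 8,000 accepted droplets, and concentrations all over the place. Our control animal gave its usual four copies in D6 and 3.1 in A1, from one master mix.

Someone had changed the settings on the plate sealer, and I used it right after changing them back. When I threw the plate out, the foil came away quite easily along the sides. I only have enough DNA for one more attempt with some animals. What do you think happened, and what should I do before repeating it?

It sounds like a poor seal let the outer wells evaporate during cycling, damaging the droplets. The sealer probably had not reached temperature after you reset it. The loose foil fits, and the good control in D6 largely clears your master mix and HaeIII.

Before using any more precious DNA:

1. Check both temperature and time, normally 180 °C for 5 seconds on a Bio-Rad PX1. Let it stabilize, keeping the support block outside at room temperature.
2. Seal a spare plate with one sheet of the correct foil, right side up. Look for a complete ring around every well and check that the edges resist peeling.
3. Run control DNA in the corners, along rows A and H, and in the center. You want over 10,000 droplets, clean clusters and four copies throughout.
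4. If the edges still fail, try another sealer when the foil is loose, or check the cycler lid and try another cycler when it is firm.

Once that passes, repeat the affected animals with the scarcest samples in central wells. Discard yesterday's results from rows A and H, even the plausible ones, and inspect columns 1 and 12 too. Interior wells with normal counts and clusters can stand, so some animals may not need repeating.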